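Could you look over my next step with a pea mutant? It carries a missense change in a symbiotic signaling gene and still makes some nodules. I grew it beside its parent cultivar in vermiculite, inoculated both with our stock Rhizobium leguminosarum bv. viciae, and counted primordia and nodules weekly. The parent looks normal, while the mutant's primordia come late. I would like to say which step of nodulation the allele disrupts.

Try a highly compatible strain before naming the step. A mediocre partner can make a weak allele seem to fail early, even while the parent nodulates on schedule. Rank several pea strains, including yours, by the parent's shoot dry weight under low nitrogen. Inoculate both genotypes in parallel with your stock and the best alternative, separately and at equal density. Count primordia, white nodules and pink nodules over time, then test whether the gap between mutant and parent differs between strains. Assign shared defects to the allele under your conditions. If the delay shrinks, call it strain-dependent and examine later stages.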